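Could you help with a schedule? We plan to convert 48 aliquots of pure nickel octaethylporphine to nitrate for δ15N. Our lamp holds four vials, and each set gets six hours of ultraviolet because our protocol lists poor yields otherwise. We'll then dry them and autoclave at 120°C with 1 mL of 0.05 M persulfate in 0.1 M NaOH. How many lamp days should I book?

Your calendar depends on a step justified by one recipe's poor yield. When a reaction uses up a supporting ingredient, it can falter and make the sample look resistant. Here, decomposing persulfate consumes about 0.1 M hydroxide, which is all you have. You could spend twelve days, at one set daily, compensating for the reagent.

Dried vanadyl octaethylporphine gives nearly all its nitrogen as nitrate without irradiation when the persulfate is strongly alkaline, so the poor yields probably reflect too little base. That isn't established for nickel, so book one day first.

Make the reagent with 1.35 g recrystallized potassium persulfate and 2.0 g NaOH per 100 mL, giving 0.5 M base. Digest irradiated and unirradiated splits for 55 minutes, with blanks. If yields and δ15N agree, drop the lamp. Otherwise, book the remaining days.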